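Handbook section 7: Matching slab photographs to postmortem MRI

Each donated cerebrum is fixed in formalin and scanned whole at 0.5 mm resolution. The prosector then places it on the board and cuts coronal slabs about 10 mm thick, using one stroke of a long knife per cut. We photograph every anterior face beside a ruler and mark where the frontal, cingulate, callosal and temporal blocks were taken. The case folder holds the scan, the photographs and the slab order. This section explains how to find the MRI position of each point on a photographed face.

Most people first fit the whole face as one gently curved surface. During cutting, however, the interhemispheric fissure opens or closes, and the hemispheres apparently slide front to back. One stroke can therefore cross them at different MRI depths. A smooth fit cannot follow that jump, so register twice and blend.

1. Make a 3D MRI mask of each hemisphere, so that neither side pulls on the other's fit. Run steps 3 to 6 once per mask.
2. Downsample the grayscale photograph to 0.5 mm. As the cost, sum the Euclidean distances between the two images' modality independent neighborhood descriptors (MIND). These compare each pixel with its eight neighbors, so they tolerate differing contrast. Use a bounded, gradient-free optimizer.
3. Search rigid poses across about 20 mm of depth and 30° about each axis. Refine several candidates from coarse to fine, because nearby levels look alike.
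4. Fit a 3D affine transformation to absorb overall distortion.
5. Fit in-plane displacements at about 32 evenly spread control points, interpolated with Gaussian radial basis functions, to capture local distortion.
6. Optimize all three displacement components together, so that depth changes can replace false in-plane corrections. Depth displacement can reach 6 to 7 mm, so a 3 mm bound is too tight.
7. Blend with T(x) = w(x)T_left(x) + (1 − w(x))T_right(x) to avoid a seam through callosal and cingulate blocks. Let w fall smoothly from one on the left to zero on the right. This weighting is untested, so choose a width that aligns the callosum without folding.
8. Overlay the photograph's gray-white boundary on the resampled MRI after every stage, including blending. Differing anatomical patterns suggest wrong depth. Expect the Jacobian of a good fit to show local size changes of roughly 10%.

Support for blending is visual, and the sliding is inferred, so measure accuracy with independent landmarks.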